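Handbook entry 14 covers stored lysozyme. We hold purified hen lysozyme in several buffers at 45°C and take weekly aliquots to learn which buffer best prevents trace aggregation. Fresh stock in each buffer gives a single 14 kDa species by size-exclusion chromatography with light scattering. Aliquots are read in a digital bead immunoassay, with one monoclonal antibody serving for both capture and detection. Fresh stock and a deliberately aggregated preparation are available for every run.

1. Check the native state before accepting the antibody pair. One antibody on both sides misleads when the healthy protein forms oligomers, as p53 does, because these also repeat the epitope. That calls for testing a detector against a site exposed by unfolding. Our fresh lysozyme has the mass of one chain, so keep the usual pair.

2. Run buffer blanks, fresh stock and the aggregated preparation together. Capture occupies a monomer's only epitope, so fresh stock should sit near the blank, while the aggregated material shows that the reagents work.

3. Bring all aliquots to the same protein concentration and read several dilutions. Excess monomer can compete for the beads, so work where the response falls in proportion to dilution.

4. Capture, add biotinylated detector, and add enzyme conjugate, washing after each step to keep background low.

5. Subtract the blank and compare the buffers at each storage time. Report relative aggregate signal, since assemblies of different sizes respond differently. Prefer the buffer with the smallest rise, provided no protein has precipitated.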